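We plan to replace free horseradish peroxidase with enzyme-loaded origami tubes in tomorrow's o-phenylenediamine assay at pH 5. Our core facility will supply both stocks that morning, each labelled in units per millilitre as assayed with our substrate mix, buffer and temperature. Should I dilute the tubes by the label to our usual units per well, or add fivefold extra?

Exchanging a free catalyst for a packaged one can mislead when the dose is a count of packages, since their filling and speed are unknown. Mole for mole, open tubes can be about fivefold weaker with your substrate, while well-loaded closed cages can be nearly tenfold faster with ABTS at pH 7.5. With such mixed, unexplained results among labs, you should check any stock specified only by DNA concentration against free conjugate.

Your labels, though, will report activity in the very assay you intend to run. Empty tubes and any effect of confinement are already included, and fivefold extra would simply overshoot. Dilute by the label to your usual units per well.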